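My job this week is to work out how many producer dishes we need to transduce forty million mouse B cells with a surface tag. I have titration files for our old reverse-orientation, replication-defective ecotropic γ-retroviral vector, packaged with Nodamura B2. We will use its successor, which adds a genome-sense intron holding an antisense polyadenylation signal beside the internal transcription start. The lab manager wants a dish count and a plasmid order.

The count depends on titer, and copying our old recipe could depress it. The new intron prevents double-stranded RNA, making B2 unnecessary and possibly harmful, so I will leave it off the order. Evidence is thin, so I will pilot three DNA-balanced pairs with and without it.

Then dishes = cells × desired transducing units per cell ÷ (measured units per mL × mL per dish).

Before buying extra dishes to cover a weak titer, I will check for competing backbone splice sites. With VSV-G, I would also suspect spliced progeny re-entering producers.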